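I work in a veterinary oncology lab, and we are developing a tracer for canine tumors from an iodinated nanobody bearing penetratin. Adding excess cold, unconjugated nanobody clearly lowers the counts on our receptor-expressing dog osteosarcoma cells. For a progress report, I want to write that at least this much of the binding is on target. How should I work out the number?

Leave out "at least." Unconjugated nanobody can lower a penetratin tracer's binding even on cells considered receptor-negative, so your decrease may overstate targeting.

Assay receptor-negative dog cells, ideally a knockout of your line, beside the expressing cells. Give each line tracer alone and tracer plus cold nanobody under matched conditions. Report the decrease on expressing cells minus the decrease on negative cells.

Support for this adjustment is thin, so see whether both lines fall to similar levels, and call it approximate otherwise. Without negative cells, describe your result only as "blockable."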